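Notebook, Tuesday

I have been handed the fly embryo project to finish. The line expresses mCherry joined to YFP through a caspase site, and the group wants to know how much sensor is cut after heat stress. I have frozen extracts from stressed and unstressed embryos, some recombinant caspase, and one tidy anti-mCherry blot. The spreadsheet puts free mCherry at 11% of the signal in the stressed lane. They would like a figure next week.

What catches my eye is that the whole estimate rests on seeing free mCherry as efficiently as the intact sensor. A blot can miss most of that fragment's expected signal and still look tidy. This 11% could really be half or more, which would change the figure's message.

My first job is to look at the other half. I will run the same extracts with anti-GFP and work out P/(P + U), product over product plus uncut, for each antibody. A mismatch would show bias. A match would only partly reassure me, since free YFP and mCherry are similar in size and might be lost together.

I can also ignore the fragments and calculate 1 − U(stressed)/U(unstressed) from equal loads, provided sensor expression is comparable and the control is essentially uncut. That will be noisy if little is cleaved, and it will count any general degradation from the heat. Still, if the upper band loses far more than the lower gains, I should suspect detection.

The recombinant caspase lets me calibrate. I will split unstressed extract, digest one half completely, and load equal amounts beside my samples. Then k = P(digested)/U(undigested), and the fraction I want is P/(P + kU). A k of 0.125 would turn 11% into about 50%, whereas a k near 1 would vindicate the spreadsheet. I cannot borrow a value, because the evidence is narrow and poor transfer is only a suspected cause.

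I also want an answer that never involves a membrane. I will read FRET in native extracts and scale its loss between the undigested and fully digested controls.

Until then, my draft legend will say that free mCherry makes up 11% of the blot signal and that cleavage could be far greater.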